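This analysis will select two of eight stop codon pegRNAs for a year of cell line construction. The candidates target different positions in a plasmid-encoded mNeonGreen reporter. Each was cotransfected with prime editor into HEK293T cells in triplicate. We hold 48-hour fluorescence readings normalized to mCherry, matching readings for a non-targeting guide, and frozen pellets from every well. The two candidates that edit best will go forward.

Candidates will be ranked by deep sequencing of target amplicons from the pellets. Efficiency will be the number of reads containing exactly the intended edit divided by all aligned reads, with indels tabulated separately.

Ranking by dimming could advance the wrong pair. A targeted nickase can reduce reporter protein without editing, and that reduction cannot be assumed equal across guides. The non-targeting wells never bring the editor to the reporter, and mCherry corrects for delivery. RT-qPCR will not be used to clear candidates, because the effect can leave mRNA unchanged.

To interpret the fluorescence, we will repeat the transfection, adding for each candidate a group with that pegRNA and Cas9 H840A lacking reverse transcriptase. DNA and fluorescence will be collected together at 48 hours. With normalized signals N for non-targeting, K for nickase and P for editor, background is 1 − K/N and editing-associated loss is roughly 1 − P/K.

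That approximation is unvalidated, so we will check it against the reads across replicates. Wherever the two rankings conflict, sequencing will decide.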